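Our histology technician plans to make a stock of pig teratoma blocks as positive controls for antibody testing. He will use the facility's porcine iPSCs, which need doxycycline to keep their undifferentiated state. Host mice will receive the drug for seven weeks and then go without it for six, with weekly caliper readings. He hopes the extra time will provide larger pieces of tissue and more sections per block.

The extra time could leave him with fewer sections. When pig iPSCs depend on doxycycline, their tumors can begin to contract about three days after it is removed, even following seven weeks of growth. A centimeter-wide mass can lose half its width by the next weekly reading. How widely this applies is unclear, since the basis is one line and is anecdotal.

He should establish the grafts with 1.5 million cells and 2 mg/mL doxycycline in the drinking water, expecting roughly half the mice to produce tumors. At about seven weeks, he should move some to plain water, keep the rest on treatment, and use the calipers daily. Both sets need histology and staining with already validated antibodies to confirm that the three germ layers are present and of pig origin.

If the treated tumors contain all three, he can make future blocks with no withdrawal at all. For this batch, he should wait only if the untreated tumors maintain their size or grow, and fix any shrinking ones within about a week of changing the water.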